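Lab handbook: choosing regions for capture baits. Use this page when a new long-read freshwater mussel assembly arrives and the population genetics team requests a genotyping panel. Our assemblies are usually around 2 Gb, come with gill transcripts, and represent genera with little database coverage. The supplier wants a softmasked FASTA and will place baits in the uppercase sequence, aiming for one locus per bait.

1. Run RepeatMasker with a RepeatModeler library, including LTR discovery and curated Dfam families. This locates dispersed repeats.

2. Hardmask the interspersed hits in a temporary copy, so they are not found twice.

3. Search that copy with Tandem Repeats Finder (`2 7 7 80 10 50 500 -d -h -l 10`). This matters most, because step 1 can overlook long satellites, and baits placed there would capture many copies. Change 500 to 2000 if doing so appreciably increases coverage on one chromosome.

4. Merge tandem and RepeatMasker hits as zero-based BED intervals, because calls overlap. Log merged length over assembly length and the tandem gain, which varies between genomes and may be small.

5. Apply all merged intervals to the original with `bedtools maskfasta -soft`, since the supplier treats anything uppercase as available.

6. Before ordering, dot-plot candidate regions against themselves to expose surviving arrays, and confirm that transcript-supported coding exons mostly remain available.

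7. Quote class percentages as ranges alongside HiTE's, because similar interspersed totals do not validate labels.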